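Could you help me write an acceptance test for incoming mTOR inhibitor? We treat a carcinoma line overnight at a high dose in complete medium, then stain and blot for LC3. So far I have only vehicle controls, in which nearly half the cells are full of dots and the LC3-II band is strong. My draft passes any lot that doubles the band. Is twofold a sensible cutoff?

LC3-II is both made and destroyed by autophagy, so its level is roughly the formation rate divided by the clearance rate constant. Your punctate controls suggest high basal flux. In such cells, active inhibitor can speed clearance enough to lower LC3 within hours, and your rule would reject it. Evidence for this fall is narrow, so find the direction before choosing a cutoff.

1. Run a trusted lot at your dose and time, with constant medium and subconfluent density.
2. Include vehicle, drug, 40 µM chloroquine and both together. Check viability, since the combination can kill overnight.
3. Measure LC3-II/actin and the percentage of cells with more than 20 puncta, scoring at least 200 per condition.
4. Set limits from drug-to-vehicle ratios in at least three independent runs.

If the reference lowers LC3, pass lots that lower both readouts into its range, provided chloroquine prevents the fall and phospho-S6 is lost without chloroquine. Quarantine and retest the others. Discard any run in which the reference fails or chloroquine alone causes no accumulation.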